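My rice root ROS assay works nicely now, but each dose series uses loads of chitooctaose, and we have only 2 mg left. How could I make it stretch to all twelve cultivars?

Make one shared dilution series per run and prepare only what the wells need. Assuming the fully acetylated octamer, 2 mg is about 1.2 µmol, and a 100 µL well at 1 µM uses just 0.16 µg, so you should have plenty.

I would run eight threefold dilutions down from 1 µM, plus a mock. Six replicates of twelve cultivars in three independent runs would consume about 55 µg, or roughly 80 µg with pipetting excess. Even starting at 10 µM, you would need only about 0.8 mg. If your current wells are larger, check the smaller volume on one cultivar first, scaling down the tissue in proportion because roots can deplete low doses.

Dissolve the powder in its vial rather than weighing out portions, and bring it to about 12 mL with sterile water for a 100 µM stock. Check that it has fully dissolved, then freeze single-run aliquots at minus 20 °C. Dispense from PCR strips or a dilution plate, since reservoirs waste a lot, and include a reference cultivar on every plate.

If you need much higher doses, screen all twelve at one near half-maximal and one saturating concentration, and save full curves for those that differ. Chitoheptaose is a good substitute for pilot work, but keep the final comparison on your one octamer batch.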